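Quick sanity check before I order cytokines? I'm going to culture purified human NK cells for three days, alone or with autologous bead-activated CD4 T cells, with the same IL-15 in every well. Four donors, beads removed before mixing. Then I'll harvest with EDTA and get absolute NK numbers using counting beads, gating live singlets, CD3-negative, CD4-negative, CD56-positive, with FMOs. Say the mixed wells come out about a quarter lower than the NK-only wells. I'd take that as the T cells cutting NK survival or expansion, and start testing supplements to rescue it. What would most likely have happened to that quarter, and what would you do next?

Your count will fall if NK cells die or divide less, but also if living ones stop landing in your gate. Real suppression is possible, since activated T cells could compete for nutrients or IL-15. However, they also supply IL-2, which tends to help NK cells, so a net loss isn't my default expectation.

Could cells go missing at harvest? EDTA should release adherent cells and break most integrin-dependent conjugates, making losses at the singlet gate smaller. Counting beads remove the problem of dilution by T cells, and the activation beads are already gone. CD56 usually stays high in IL-15.

That leaves the requirement that NK cells remain CD4-negative after three days among activated CD4 T cells. NK cells readily acquire membrane proteins from cells they contact, and activated human NK cells can also express CD4 themselves. Either could push healthy cells out of your gate specifically in the mixed wells. FMOs wouldn't flag this because the staining would be real, and it could easily repeat across all four donors.

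My leading expectation is that much of that quarter is alive and excluded as CD4-positive, probably through membrane transfer, though I am only moderately confident without seeing the plots. Hold the cytokine order and reanalyse the first experiment without the CD4 exclusion, plotting CD3 against CD4 for all live CD56-positive singlets and allowing for dim acquired CD3. To make identity unambiguous, label the NK cells with a stable tracking dye before plating both conditions, then count live dye-positive cells regardless of those markers. If the gap closes, there is nothing to rescue. If it persists, supplements become worth testing.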